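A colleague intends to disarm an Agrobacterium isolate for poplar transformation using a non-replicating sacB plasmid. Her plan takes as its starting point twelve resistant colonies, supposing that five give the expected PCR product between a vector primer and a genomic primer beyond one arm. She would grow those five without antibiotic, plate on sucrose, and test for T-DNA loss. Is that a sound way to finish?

Go ahead with sucrose counterselection as planned. A replicating donor with colored markers becomes worth trying when selection and delivery work but no integrants appear, as can happen at the Chry5 T-DNA. Her five junction-positive colonies would show that the first crossover has already occurred, so rebuilding the donor would only add work and an FRT scar.

The second crossover can either delete the region or restore the parent arrangement. She should therefore restreak several survivors, test them with primers outside both arms, and keep a confirmed deletion clone.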